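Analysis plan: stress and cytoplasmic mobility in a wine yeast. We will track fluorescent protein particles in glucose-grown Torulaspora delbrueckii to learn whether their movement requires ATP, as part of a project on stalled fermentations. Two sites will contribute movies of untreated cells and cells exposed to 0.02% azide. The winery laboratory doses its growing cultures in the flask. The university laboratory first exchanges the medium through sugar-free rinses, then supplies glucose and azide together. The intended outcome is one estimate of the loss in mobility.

Most analysts would first pool the sites, since the dose is identical, and read the slowing as ATP dependence. That would mix two potentially different treatments. In Saccharomyces cerevisiae, dosing the growing culture produces about double the slowing that follows a sugar-free wash, probably through deeper cytosolic acidification. As currently arranged, such an effect would be indistinguishable from a site effect.

1. Delivery will be a planned factor. Each site will divide every log-phase culture between flask dosing and washed dosing. The latter comprises five sugar-free washes with one- to two-minute spins, followed by 2% glucose with 0.02% azide. Exposure will last 30 minutes.
2. Untreated, starved and washed-then-refed samples will accompany each culture, at a common medium pH.
3. Every arm will be characterised by luciferase ATP, calibrated pHluorin and cell volume. We will use these readouts to decide which treatments are comparable.
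4. Movies will run for 60 seconds at 0.5-second intervals. K will be the slope of ensemble mean square displacement across lags one to ten, and the outcome will be 1 − K(treated)/K(untreated).
5. We will report one estimate per delivery route, plus their within-culture difference. Sites will be combined only within a route.
6. Potassium sorbate will be titrated to each arm's cytosolic pH, starting with 2–8 mM in pH 5.0 medium. NaCl, starting at 0.4–0.8 M, will be titrated to its volume. We will verify that ATP stays near normal in both.
7. If either control reproduces the slowing, we will conclude that ATP loss is not needed to account for it. Slowing under azide alone will not count as proof of ATP-driven motion.

The delivery effect rests on limited evidence from another species, and its link to pH is correlative. Step 5 will establish its direction and size in this yeast.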